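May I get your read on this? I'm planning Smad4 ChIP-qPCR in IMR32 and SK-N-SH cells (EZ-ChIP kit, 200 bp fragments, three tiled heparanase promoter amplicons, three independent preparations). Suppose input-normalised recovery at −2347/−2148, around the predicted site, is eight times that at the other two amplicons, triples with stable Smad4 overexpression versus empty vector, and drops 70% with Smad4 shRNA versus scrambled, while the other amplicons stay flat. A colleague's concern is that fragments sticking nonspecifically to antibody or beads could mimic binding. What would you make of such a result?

Let's set recovery at the two other amplicons to one unit, making the candidate region eight. Overexpression takes it to 24, and knockdown to about 2.4. General stickiness should affect similarly sized fragments about equally, so we can assign it roughly one unit, against seven units of excess recovery.

Could this particular sequence be unusually sticky? We would need it to stick eight times better and also follow Smad4 abundance in both directions across a roughly tenfold range, while its neighbours stay flat. Bead adsorption has no good reason to do that. Even if everything remaining after knockdown were background, 70% of the original signal would depend on Smad4. The threefold rise also shows that neither the antibody nor the site was saturated at baseline.

We should also check the template supply, because a 200 bp amplicon is long for fragments averaging 200 bp. Perhaps only 10–30% of copies will span both primers. As a rough example, two million cells and 0.5% recovery would still leave 2,000–6,000 amplifiable copies per precipitation. Input suffers the same breakage, so this costs about two or three cycles without creating the pattern.

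We can read the result as specific, Smad4-dependent occupancy of the heparanase promoter around −2347/−2148 in these cells. The kit's IgG control is worth showing, but nonspecific carry-through does not explain these data. The occupancy could be direct or through a partner protein, since ChIP locates the region without proving contact with the predicted motif.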